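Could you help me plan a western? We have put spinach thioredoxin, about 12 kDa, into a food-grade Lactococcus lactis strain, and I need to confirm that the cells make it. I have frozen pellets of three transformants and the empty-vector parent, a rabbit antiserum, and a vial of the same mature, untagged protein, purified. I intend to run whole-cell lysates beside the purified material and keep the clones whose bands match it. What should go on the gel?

Your standard is in clean buffer, while your samples contain everything in the cell. Lysate can slow a small protein in SDS-PAGE, so a good clone could run above the standard and be discarded. Your positional reference should be purified thioredoxin mixed into parent lysate, starting with the first gel.

Use pellets grown alike and load equal cell equivalents. Add the thioredoxin to some parent lysate before the sample buffer, aiming for the band intensity you expect from the clones. Load pure protein, spiked parent, the clones and plain parent in neighbouring lanes.

Keep clones whose band aligns with the spiked lane and is missing from the plain parent. The gap between the pure and spiked lanes measures the lysate's effect, and repeat runs will give you a tolerance. If a clone is doubtful, add standard to its own lysate. One stronger band supports a match, while a persistent doublet suggests a real difference.

The evidence for this slowing comes from one E. coli protein, CfaB, in one gel system. Your spiked lane will show whether thioredoxin behaves similarly.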